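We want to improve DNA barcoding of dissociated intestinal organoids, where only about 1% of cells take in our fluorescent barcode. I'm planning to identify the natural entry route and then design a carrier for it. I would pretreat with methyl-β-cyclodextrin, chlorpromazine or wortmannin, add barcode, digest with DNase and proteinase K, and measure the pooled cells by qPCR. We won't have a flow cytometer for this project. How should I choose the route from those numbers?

Base the carrier on decreases that repeat with independent drugs. With so few cells contributing normally, similar entry into a few percent of the others would outweigh full inhibition. In tumor populations with scarce uptake, these drugs can lift the digested signal about 5- to 30-fold. That hasn't been established for organoids, but it justifies guarding against it before you invest in a carrier.

1. Expand the panel to several unrelated inhibitors per route and titrate them on your organoid cells, since the drugs that cause rises vary by cell type.
2. Treat for 30 minutes at 37°C and wash before adding barcode. Carry vehicle controls through both digestions.
3. Normalize barcode to a genomic reference, then divide by the vehicle value.
4. Repeat on separate preparations, as a drug's effect can reverse between runs.

With a cytometer, you would include an impermeant dye during barcode exposure and check that leaky cells contribute little. Without one, regard a large rise as leaving that route untested, and try other inhibitors for it. Start designing the carrier once independent inhibitors of one route consistently lower the digested signal.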